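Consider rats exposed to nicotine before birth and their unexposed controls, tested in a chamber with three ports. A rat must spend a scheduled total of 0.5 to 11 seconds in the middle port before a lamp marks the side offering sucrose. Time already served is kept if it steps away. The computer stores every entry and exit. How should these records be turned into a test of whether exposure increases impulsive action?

Start with how an early response unfolds. The rat withdraws, then either continues to a side port or cancels and returns. Call the first outcome a false alarm and the second a premature initiation.

As a simple model, let responses start at rate r per second of holding, and let a fraction p be completed. Over H seconds of holding, we expect F = rHp false alarms and I = rH(1 − p) initiations.

Three things follow. First, F confounds starting with finishing, so a rat that starts more responses but cancels most of the extra ones looks nearly normal. Second, cancellations are cheap and usually several times as common, so F samples a small share of the behavior and has greater relative counting noise. Both I and F must therefore be main outcomes. Third, both grow with H, so brief holds offer little opportunity for groups to separate.

To estimate them, classify every exit before the lamp by whether a quick return without a side visit or an early side entry follows. Beam flicker and disengagement also generate exits, so set duration cutoffs blind to exposure, using video where possible to protect real initiations.

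Rats contribute unequal numbers of trials, so divide each count by that rat's trials. Keep multiple events, since the timer only pauses, and omit correction trials, since they depend on earlier errors. Plot both rates against scheduled hold and analyze short and long holds using a split fixed in advance.

Test exposure, hold category and their interaction, including sex. Observations share rats and rats share mothers, so account for repeated measures and litter. Examine extreme animals, completed trials and mean reaction times for rival explanations, and report both outcomes.

The argument does not prove that initiations are always more sensitive. Hyperactivity could also raise r, which calls for an independent activity test, and punishing withdrawal could change the behavior altogether.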